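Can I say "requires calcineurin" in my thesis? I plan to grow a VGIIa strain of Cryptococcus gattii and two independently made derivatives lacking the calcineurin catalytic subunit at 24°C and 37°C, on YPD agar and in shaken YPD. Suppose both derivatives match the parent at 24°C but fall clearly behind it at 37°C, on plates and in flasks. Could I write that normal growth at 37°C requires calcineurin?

Yes, you could. Trouble arises when dependence is read from inhibitors alone, because in one or more tolerant C. gattii strains, FK506 and, less clearly, cyclosporin A impair growth on agar at 37°C less than deletion does. Your conclusion would rest on the deletions themselves, so a weak drug response cannot mislead you. You also have two independent mutants and both growth settings covered. If the results come out as you suppose, show the plates and the curves, and write that this strain requires calcineurin for normal growth at 37°C.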